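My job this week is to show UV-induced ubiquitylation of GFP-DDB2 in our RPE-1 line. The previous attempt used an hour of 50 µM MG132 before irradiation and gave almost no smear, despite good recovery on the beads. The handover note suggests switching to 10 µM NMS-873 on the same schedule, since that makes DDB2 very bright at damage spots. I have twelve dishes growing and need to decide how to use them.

Swapping drugs could reproduce the failure. An hour with either may lock ubiquitin into existing conjugates before I switch on the lamp, and the lost burst can outweigh any trapping. Those bright spots only tell me that DDB2 accumulates. It could be sitting there with less ubiquitin on it.

My priority is therefore a drug-free experiment. Four dishes will cover no UV and 5, 15 and 30 minutes after 30 J/m² UV-C. I'll denature the lysates, digest with nuclease, and recover DDB2 under conditions the beads tolerate.

At the best time, six more dishes will cover vehicle, NMS-873 pretreatment and NMS-873 added at irradiation, each with and without UV. Late dosing is unproven, so it stays only if it improves on vehicle. That leaves two spares.

My readout is ubiquitin over recovered DDB2, scaled to unirradiated vehicle. I'll also look at modified XPC and free ubiquitin, since losing both would support depletion. That mechanism is inferred and other groups' findings are mixed, so I need this comparison before blaming the old protocol.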